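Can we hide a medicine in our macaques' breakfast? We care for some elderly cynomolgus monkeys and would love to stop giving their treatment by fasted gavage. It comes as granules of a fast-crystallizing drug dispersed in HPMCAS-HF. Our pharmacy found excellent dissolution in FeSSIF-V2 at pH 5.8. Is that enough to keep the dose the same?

Not yet. After eating, their intestines may reach pH 5.0–5.5, where that polymer hardly dissolves and the drug can crystallize inside the damp granules. Ask the pharmacy for five-hour runs at pH 5.0, 5.5, 5.8 and 6.0, loaded to at least twice crystalline solubility, with plain crystals as a control. Have them examine the leftovers microscopically. If the granules lose their advantage at the low end, particularly with crystals present, breakfast could mean weaker, much later absorption. Evidence for this is sparse, so compare fed and fasted blood levels before switching.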